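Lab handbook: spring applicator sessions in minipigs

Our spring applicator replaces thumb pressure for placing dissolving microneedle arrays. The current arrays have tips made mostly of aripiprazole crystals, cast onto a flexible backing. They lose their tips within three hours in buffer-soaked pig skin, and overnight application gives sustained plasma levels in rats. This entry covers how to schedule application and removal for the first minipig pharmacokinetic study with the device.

1. Pilot 24, 48 and 72 hours of wear on living minipigs, using the final applicator and dressing. Poorly soluble, drug-rich tips can need days in their thick, relatively dry skin, so overnight wear may deposit almost nothing.
2. Inspect and assay used arrays, because attached tips carry their drug away.
3. Measure plasma before removal and over the following weeks, because a prompt fall suggests little depot.
4. Adopt the shortest tolerated period with vanished tips, levelled residual drug and continuing exposure. Evidence for any particular duration is thin, so recheck each formulation.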